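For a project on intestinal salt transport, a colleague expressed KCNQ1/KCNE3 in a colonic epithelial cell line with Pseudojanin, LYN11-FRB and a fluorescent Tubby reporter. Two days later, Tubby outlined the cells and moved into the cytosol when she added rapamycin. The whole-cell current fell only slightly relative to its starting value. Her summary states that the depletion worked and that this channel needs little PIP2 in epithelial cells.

Data like these can arise when a channel is insensitive, but also when most of its current disappeared before recording. Unrecruited Pseudojanin is still an active enzyme, and alongside its anchor it can nearly extinguish the related KCNQ1/KCNE1 current. Tubby can remain at the membrane under those conditions, so her images cannot separate the explanations. The effect varies among channels and laboratories, and she must check it in this line.

The deciding comparison is with sister cultures carrying catalytically dead Pseudojanin and the anchor, with channel-only cells confirming that this control is harmless. She should patch 10–25 fluorescent cells from each, including those with hardly any current. With no rapamycin present and at one fixed time after break-in, she should divide current by capacitance. The fraction already lost at each voltage is 1 − (mean active-enzyme density / mean dead-enzyme density).

Equal baselines would let her interpret the small response against time-matched dead controls. A large deficit would undermine her summary, which should then report that loss and confine the rapamycin result to whatever current remained.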